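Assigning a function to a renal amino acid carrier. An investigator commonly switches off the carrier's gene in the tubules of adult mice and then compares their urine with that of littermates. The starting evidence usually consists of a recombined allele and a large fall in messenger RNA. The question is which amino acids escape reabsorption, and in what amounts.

Deleting a gene leaves previously made protein in place. In persistent tubular cells, a stable carrier can go on working for weeks. Roughly two thirds may remain in cortex after a fortnight, so an early collection can badly understate its role.

A reasonable default is to study function at five weeks. All animals receive doxycycline (2 mg/mL in 2% sucrose) on days 0–10, with a booster on days 28–30. Because reserve capacity can conceal defects, groups induced at the same age begin isocaloric 18% or 40% casein diets by day 28. Cage habituation and synchronized feeding occupy days 32–34, and urine is collected for a complete amino acid profile on days 35–36.

Interpretation depends on demonstrating protein loss in those same animals. Cortex and medulla are blotted as separate membrane fractions, since faster medullary loss can flatter a whole-kidney result. Depletion, one minus the knockout-to-control ratio of normalized signal, should approach 90% in cortex.

The schedule derives from one transporter and is not a proven minimum. Pilot blots at two, four and five weeks establish whether it suits another.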